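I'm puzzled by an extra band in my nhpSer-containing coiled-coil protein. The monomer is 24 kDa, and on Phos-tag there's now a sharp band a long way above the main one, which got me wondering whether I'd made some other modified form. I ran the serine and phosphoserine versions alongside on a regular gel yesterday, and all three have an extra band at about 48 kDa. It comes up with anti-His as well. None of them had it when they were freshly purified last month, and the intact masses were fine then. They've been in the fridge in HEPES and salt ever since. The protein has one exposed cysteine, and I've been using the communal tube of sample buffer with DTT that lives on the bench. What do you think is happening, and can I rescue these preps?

It's most likely a disulfide-linked dimer, and the preps should be rescuable. The exposed cysteine has had a month to oxidise, and DTT kept on the bench has probably gone off. A His-positive band at twice the monomer mass in all three versions argues against anything specific to nhpSer, and would explain the high Phos-tag band too.

On a regular gel, run each prep with no reductant, with the communal buffer, and with fresh 50 to 100 mM DTT, heating for 5 minutes at 95 °C. If fresh DTT removes the band, you have your answer. Run that reduced sample on Phos-tag as well to confirm the upper band goes.

To rescue the stocks, add 5 to 10 mM fresh DTT or 2 mM neutralised TCEP for an hour at room temperature. Exchange into buffer with 0.5 mM TCEP, then snap-freeze aliquots with 10% glycerol and store them at -80 °C. Keep your own frozen DTT aliquots for gels.

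If the band survives, the next candidate is an SDS-resistant coiled-coil dimer, so try 6 to 8 M urea in the sample buffer with fresh DTT, warming only to 37 °C. If it resists that too, check the intact mass for a covalent crosslink and repurify or remake the protein. For future preps, changing the cysteine to serine or alanine prevents disulfides, provided it's dispensable.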